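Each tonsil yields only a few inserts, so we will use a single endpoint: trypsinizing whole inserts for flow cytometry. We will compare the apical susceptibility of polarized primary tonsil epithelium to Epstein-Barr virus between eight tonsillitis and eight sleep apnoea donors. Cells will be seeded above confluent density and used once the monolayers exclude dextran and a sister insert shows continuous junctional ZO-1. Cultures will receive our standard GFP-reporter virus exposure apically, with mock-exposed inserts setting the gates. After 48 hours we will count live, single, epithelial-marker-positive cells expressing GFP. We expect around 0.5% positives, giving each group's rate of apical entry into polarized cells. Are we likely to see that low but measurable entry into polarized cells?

If the virus enters polarized cells apically at the expected rate, an insert yielding 100,000 cells would give about 500 GFP-positive events. That is countable, provided the mock background is well below 0.5%. The question is whether the same count could arise with no such entry.

Mock gates address autofluorescence, while the viability, singlet and epithelial gates address dead cells and contaminating B cells. None of these identifies a cell as polarized.

Seeding above confluent density can leave cells sitting on top of the monolayer, and cells at the rim or beside small defects may lack complete junctions. Such cells can expose normally basolateral entry factors to the apical inoculum. If they make up 5% of the culture and 10% become infected, they supply the entire 0.5%, even if every polarized cell resists infection.

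Dextran exclusion does not rule this out, because it measures the overall barrier, which cells lying on top leave intact. Continuous ZO-1 on a sister insert is likewise compatible with a poorly polarized minority. Trypsinization then mixes the two populations and destroys the positional information that separates them. A difference between tonsillitis and sleep apnoea donors could therefore reflect how neatly their cells form monolayers.

A signal near 0.5% may well appear, but these facts give no assurance of measurable entry into polarized cells, and flow cytometry could not attribute the signal to them. The single endpoint should instead be confocal imaging of the intact inserts, fixed at 48 hours and stained for ZO-1 and nuclei. This uses no extra inserts and allows GFP-positive cells within the junction-sealed monolayer to be counted separately from those in piles, at gaps or at the rim. Only the first count should be used to compare apical susceptibility.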